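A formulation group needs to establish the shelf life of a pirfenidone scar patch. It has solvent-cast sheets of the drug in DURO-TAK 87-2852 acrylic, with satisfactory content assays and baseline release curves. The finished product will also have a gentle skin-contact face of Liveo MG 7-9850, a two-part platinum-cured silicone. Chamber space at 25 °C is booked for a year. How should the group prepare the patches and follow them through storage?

A shelf life is only useful if the stored patches are soundly built. Apply the silicone as a liquid to the thoroughly dried acrylic and cure it there. Curing it separately and laminating it spares the drug some heat, but the bond is weak and the gel can remain on the skin at removal. Correcting that later could mean repeating the storage program.

1. Dry a uniform matrix, initially for one hour at 80 °C, and confirm that residual solvent is below 1%. Both dryness and uniformity matter for cure.
2. Cool the sheet and fasten it flat on paper, drug side up.
3. Combine the silicone parts 1:1 in a centrifugal mixer, or stir and degas. Use them within about 30 minutes at 25 °C.
4. Spread 15–20 mg/cm² with a knife wider than the matrix. Treat 10 mg/cm² as borderline, because such thin coats may cure incompletely and detach.
5. Heat for 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Punch equal discs from coated and uncoated sheet. Divide their mass difference by the disc area, and adjust the knife gap until this matches the target.
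7. Roll on a low-density polyethylene liner and cut the patches.
8. Press samples onto a test surface and peel them away. If silicone smears or transfers, correct the drying, coat weight or cure before making the storage batch.

Measure drug content and release on the finished patches to establish time zero, since the earlier curves describe a matrix without the added layer or heating. Repeat these assays and the peel check at each withdrawal.

Pirfenidone can be expected to tolerate this processing, but the shelf life must come from the group's own data. Evidence against lamination is qualitative and limited to this material pair, so a laminated control is a useful check. Clinical wound use additionally requires validated sterilization and safety testing.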